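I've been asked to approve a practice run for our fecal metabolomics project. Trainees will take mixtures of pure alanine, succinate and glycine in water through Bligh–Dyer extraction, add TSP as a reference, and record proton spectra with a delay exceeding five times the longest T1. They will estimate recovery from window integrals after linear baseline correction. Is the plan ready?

Incomplete relaxation is the obvious worry, but that delay takes care of it.

More interesting is that all the area in each window gets assigned to one compound. That overestimates the target whenever something else in the sample gives signal underneath it. Bligh–Dyer extracts of feces can do just this: broad background at 1–5 ppm, probably macromolecular, varies between samples and inflates integrals even when lines are sharp. Such extracts call for ultrafiltration, or local-minimum subtraction tuned against filtered aliquots.

But the background has to come from something in the tube. These mixtures start as three pure small molecules in water, with well-separated resonances. No feces go in, so there is no fecal residue to carry through. Any losses during partitioning or drying are what the exercise is meant to measure.

I'll approve it as written, with linear correction and ordinary window integrals.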